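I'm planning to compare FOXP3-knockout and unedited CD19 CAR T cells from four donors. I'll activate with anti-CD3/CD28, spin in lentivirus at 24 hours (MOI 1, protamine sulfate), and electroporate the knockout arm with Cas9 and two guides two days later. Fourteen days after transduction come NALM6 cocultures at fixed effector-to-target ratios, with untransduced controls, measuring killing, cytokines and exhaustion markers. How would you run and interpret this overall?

Killing and bulk cytokines reflect both the number of CAR-positive cells and their individual activity, so a shift in CAR frequency could resemble altered potency. However, integration should be largely complete two days after transduction, making a large shift unlikely. Splitting one transduced pool per donor, measuring CAR frequency before coculture and setting ratios by viable CAR-positive cells handles any remainder. Untransduced cells can equalise total numbers and reveal CAR-independent killing.

Electroporation and DNA cutting also distinguish the arms. Twelve days of recovery should remove most acute stress, but controls electroporated with Cas9 and safe-harbour guides would make a modest difference easier to attribute to FOXP3.

The design is workable with those controls. Editing should be confirmed at assay time by sequencing and by FOXP3 staining after restimulation, since conventional human T cells express it transiently. Comparisons should be paired within donors, include low effector ratios and account for CD4/CD8 composition. If FOXP3 has no effect, the normalised curves should overlap. Similar short-term killing is the likeliest outcome and would not exclude a later benefit. Exhaustion is best judged by retained killing, cytokines and expansion over repeated challenges, because PD-1 and related markers also rise with ordinary activation.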